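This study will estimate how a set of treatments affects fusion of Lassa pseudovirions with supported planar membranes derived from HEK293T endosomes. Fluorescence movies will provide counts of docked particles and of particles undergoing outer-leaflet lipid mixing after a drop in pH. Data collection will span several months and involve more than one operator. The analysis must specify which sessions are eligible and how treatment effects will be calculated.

Eligibility will depend first on storage history. Only endosomes held continuously at 4 °C for no more than 14 days will be used, with new isolations scheduled accordingly. Any preparation frozen at −80 °C will be excluded, because such material forms defective membranes that retain normal docking and lose the ability to support fusion. Docking counts therefore cannot qualify a session. Operators will also record membrane appearance and confirm fusion in an untreated or vehicle control.

The outcome for each membrane will be the number of lipid-mixing particles divided by the number docked. Each treatment effect will be the ratio of this outcome to that of controls sharing its date and preparation, and ratios will be summarised across independent isolations. Refrigerated stock declines by approximately one quarter over the permitted period, so controls pooled across dates could make ageing resemble inhibition. No fixed adjustment for that decline will be applied.

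Sessions with malformed membranes or non-fusing controls will be reported as technical failures and repeated once the fault is resolved.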